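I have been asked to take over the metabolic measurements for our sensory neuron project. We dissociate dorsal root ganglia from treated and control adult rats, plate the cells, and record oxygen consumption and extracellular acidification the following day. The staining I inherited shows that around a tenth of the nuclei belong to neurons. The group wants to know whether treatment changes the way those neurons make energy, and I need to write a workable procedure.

My first instinct is to purify, since so many supposedly glycolytic glia ought to produce much of the acid. But that is an assumption about their rates. These neurons are enormous beside the other cells, and after one night the others can contribute very little to either readout. Purifying could cost me large neurons for no gain. The evidence is narrow, so I will measure the contribution myself.

First, I will clear myelin by spinning through 15% bovine serum albumin, resuspend in medium with 10% serum and cytosine arabinoside, and seed onto bare assay plastic. A coating could spoil the next step.

That step matters most. Soon after seeding, I will rinse some sister wells repeatedly with medium. Most neurons should lift off while the other cells hold on. A stained pilot will settle the delay and number of rinses. I want these wells from treated rats too, in case treatment activates glia.

Next day, rinsed and intact wells get the same injections in the same run. Then I will fix them and count NeuN and DAPI staining in the measured area. A quiet well tells me nothing if I have rinsed it empty.

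To get the non-neuronal share, I will divide the rinsed rate by the intact rate, both background-corrected per well, and multiply by the ratio of non-neuronal cells in intact wells to those in rinsed wells. I need this for both readouts, resting and stimulated. Stray neurons will inflate it, and the retained glia may not perfectly represent those in the mixture.

If the share is too small to explain our effect, I keep the mixture. If not, I enrich or report mixed-culture results. Finally, I will normalize to total nuclei, verify matching neuronal proportions at every timepoint, and analyze treated and control rats as pairs prepared and assayed together.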